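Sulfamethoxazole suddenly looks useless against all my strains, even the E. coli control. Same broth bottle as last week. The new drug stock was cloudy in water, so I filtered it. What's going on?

You almost certainly filtered out the drug. Sulfamethoxazole dissolves poorly in water, so the cloudiness was probably most of your dose.

1. Remake the stock at 50 mg/mL in DMSO. It should be completely clear and needs no filtering. Freeze aliquots at -20°C.
2. Dilute into broth, checking for precipitate. Keep final DMSO at 1% or less, with a matching vehicle control.
3. Test the fresh and filtered stocks against your E. coli overnight. If only the fresh one works, discard the filtered stock and repeat the affected assays.

If both fail, check that the inoculum is about 5 × 10^5 CFU/mL, since heavy inocula mask sulfonamide activity, then try new powder. Read the MIC at 80% inhibition, as faint trailing growth is normal.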